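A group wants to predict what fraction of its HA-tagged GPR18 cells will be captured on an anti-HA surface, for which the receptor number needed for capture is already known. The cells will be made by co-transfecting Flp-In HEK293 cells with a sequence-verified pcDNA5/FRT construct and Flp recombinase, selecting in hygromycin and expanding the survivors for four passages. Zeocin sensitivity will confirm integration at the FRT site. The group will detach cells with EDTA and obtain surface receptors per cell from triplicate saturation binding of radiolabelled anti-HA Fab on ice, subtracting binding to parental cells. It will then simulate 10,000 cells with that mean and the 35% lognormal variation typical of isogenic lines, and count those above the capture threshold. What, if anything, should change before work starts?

The quantity wanted is the fraction of cells above a known receptor threshold, which depends on how receptors are distributed among cells. Radioligand binding supplies only the mean, so the shape and width of that distribution come entirely from the assumed 35% lognormal variation.

The measurement of the mean looks sound. EDTA spares the tag from trypsin, ice limits internalisation, a Fab avoids bivalent binding, and parental cells provide a sensible background. Ten thousand simulated cells make sampling error negligible. None of those steps needs changing.

That leaves the question of whether a common integration site guarantees one narrow population. Zeocin sensitivity supports insertion at the FRT site, but does not exclude additional insertions or show that every cell expresses the receptor. Hygromycin resistance is driven by a separate promoter, so a cell can survive selection while its CMV-driven receptor is silenced. These are also pooled survivors, and four passages could favour low expressers if continuous GPR18 expression is a burden. Surface abundance further depends on export and constitutive internalisation, which identical DNA does not make uniform.

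I cannot say that this pool will be mixed, but the consequences would be large. If the threshold were half the mean, the simulation would predict about 97% capture. If just 30% of cells carried nearly all the receptors, the same mean would give about 30% capture. Triplicate binding curves would look equally good in both cases, so nothing in the plan would reveal the mistake.

Before work starts, I would replace the assumed distribution with a measured one. The group should run anti-HA flow cytometry on live, unpermeabilised cells from the same EDTA-detached batch used for binding, scale the background-corrected fluorescence to the Fab-derived mean, and count the fraction above threshold directly. Staining should be saturating, and the measurement should be made at the passage intended for capture. I am confident this small addition is warranted, even though the cells may turn out to be as uniform as hoped.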